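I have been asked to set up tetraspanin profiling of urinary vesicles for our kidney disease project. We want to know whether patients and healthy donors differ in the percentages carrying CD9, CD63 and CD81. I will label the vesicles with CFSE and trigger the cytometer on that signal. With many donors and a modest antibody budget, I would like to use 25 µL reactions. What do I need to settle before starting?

Ordinarily I would titrate each antibody in 25 µL and accept the plateau, but a plateau can sit far below the detectable percentage. That happens with an anti-CD63 antibody on some lipid-labelled melanoma vesicles. At 10 µg/mL and 1 × 10^7 labelled vesicles, the small reaction reads about a quarter of the 100 µL value, and twice the antibody does not significantly help. CD81 and CD9 escape the loss there.

I cannot assume that either pattern carries over to urine and CFSE, so all three antibodies need checking. I will split one pooled preparation and stain 1 × 10^7 CFSE-positive vesicles in 25 and 100 µL, in triplicate. Both volumes will get the same concentrations, starting with 10 µg/mL for CD63, 5 for CD81 and 2.5 for CD9. Each gets 45 minutes at room temperature before fixation, matched isotypes, and the same wash and acquisition dilution.

I will then hold every donor to that input. Antibodies whose percentages agree can go in 25 µL, and any that read higher in 100 µL will be used in 100 µL throughout.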